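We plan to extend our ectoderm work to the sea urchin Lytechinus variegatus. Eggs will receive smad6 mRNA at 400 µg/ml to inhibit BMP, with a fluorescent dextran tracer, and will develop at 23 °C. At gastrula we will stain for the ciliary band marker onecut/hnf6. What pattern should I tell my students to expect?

Any prediction from a single dose assumes that the inhibitor stops only what it is known for. When it also stops something that pushes the outcome the same way, the effect is larger than its target can explain. A peptide used to block force-sensitive channels in clotting blood also inhibits a platelet ATP receptor that helps clots grow, so the channels can look more important than they are.

In urchin ectoderm, two related signals restrain the ciliary band: BMP dorsally and Nodal ventrally. Blocking BMP alone should extend the band dorsally. Blocking Nodal as well should free both sides, and your students might conclude that BMP patterns the whole ectoderm.

In Paracentrotus lividus, dose decides between these outcomes. Below about 180 µg/ml, Smad6 gives dorsal expansion. Above about 220, it also suppresses Nodal targets, probably through related Smad proteins, and onecut/hnf6 appears throughout the ectoderm. I suspect you will see the latter, but those limits may not transfer between species.

Try 50, 100, 200 and 400 µg/ml, staining each group for dorsal msx, for the direct Nodal target chordin shortly after its onset, and later for onecut/hnf6. Promise a BMP knockdown pattern only where msx disappears and chordin survives.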